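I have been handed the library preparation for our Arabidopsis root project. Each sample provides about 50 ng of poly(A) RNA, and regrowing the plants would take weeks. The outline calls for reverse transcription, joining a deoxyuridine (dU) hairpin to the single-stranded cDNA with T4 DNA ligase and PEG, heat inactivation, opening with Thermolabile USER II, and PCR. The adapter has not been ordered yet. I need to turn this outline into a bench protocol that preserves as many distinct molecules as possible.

I will put each ligation through a column before it meets USER II, and do the digestion in fresh buffer. With so little RNA, I am tempted to keep everything in one tube. However, the enzyme opens only around one ligated molecule in ten in the heated ligation mixture, even though it cuts nearly all free adapter in ligation buffer. After cleanup it opens the large majority. Giving up about a tenth on the column is a small price, because unopened molecules amplify poorly and more cycling is unlikely to bring them back.

I will order the adapter with its dU in the base-paired stem, since loop positions cut less well.

At the bench, I will cool the 20 µL ligation, add 30 µL of water, and load it following the instructions for RNA Clean & Concentrator, a silica column that holds short single strands. To the 16 µL water eluate I will add 2 µL of 10× CutSmart and 2 µL of USER II at 1 U/µL. After 15 minutes at 37°C, a second column will clear most of the adapter pieces that could form dimers with primers, so I need no gel purification here. A small cycle titration will then set the PCR.

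Before committing any roots, I will rehearse with a cDNA mimic of known length, heat step included. Equal treated and untreated portions will go on a denaturing gel. One minus the treated-to-untreated intensity ratio of the intact ligated band gives the fraction cleaved.

My template budget is cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery, which should leave around two thirds of the ligated molecules. That expectation comes from picomole amounts of model material and may be optimistic for mine. I will therefore check recovery separately with a product-sized oligonucleotide, as near my working amount as I can measure.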